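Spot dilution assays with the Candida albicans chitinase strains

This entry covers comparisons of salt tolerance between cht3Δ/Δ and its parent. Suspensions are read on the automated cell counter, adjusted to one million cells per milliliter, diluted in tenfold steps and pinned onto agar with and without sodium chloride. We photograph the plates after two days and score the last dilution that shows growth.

Most people begin with an overnight YPD culture. The mutant stays clustered in that broth even at stationary phase, so equal particle counts deliver unequal cell numbers. Prepare both strains as follows.

1. Streak on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). This choice matters most, because the separation defect is not evident on these plates.
2. Incubate for 24 hours, restreak on fresh Winge agar, and incubate for 14 hours. Use 30°C throughout, since other temperatures are unverified.
3. Scrape, wash and resuspend in PBS. A broth subculture could bring clusters back, and liquid Winge can induce filaments.
4. Score a few hundred particles per strain by microscope and calculate m = cell bodies ÷ particles. Particle counts run about m-fold below cell numbers. Include broth-grown mutant to show what clustering looks like.
5. Proceed when both strains show similar m, with mainly singles and budding pairs. This check is needed because the preparation has only qualitative support.
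6. Record the medium and growth phase, which may affect wall properties.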